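When a label covers more cell types than its name implies, the named type inherits the others' behaviour.

In the brown fat of chilled mice, the macrophage marker F4/80 also stains dendritic cells. These probably supply most of the cell division seen among stained cells, so macrophages appear to multiply more than they do.

In flies, activating a "brain" driver can raise sleep and then lower it, as though a need had been satisfied. The later fall probably comes from nerve cord neurons that the driver also reaches. Both errors survive any amount of replication.

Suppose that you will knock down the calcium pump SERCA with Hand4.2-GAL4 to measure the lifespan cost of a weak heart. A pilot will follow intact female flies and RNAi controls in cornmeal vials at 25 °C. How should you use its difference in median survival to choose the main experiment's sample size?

The calculation trusts one label to isolate one organ. Any other affected tissue will enter the effect size unnoticed.

| Case | Label | Intended | Also reached |
|---|---|---|---|
| Fat | F4/80 | Macrophages | Dendritic cells |
| Sleep | Brain driver | Brain | Nerve cord |
| Lifespan | hand driver | Heart | Possibly wing hearts, which pump fluid through wings |

An inflated pilot effect would leave you with too few flies to detect the cardiac one.

With 4xhand-GAL4, Stim or Orai knockdown damages wings, probably through the wing hearts, and enlarges the deficit about 2.5-fold. Don't borrow that factor for another gene, driver and sex. Include pilot groups of both genotypes with both wings removed on the day of eclosion, and see whether the gap narrows. Plan from the wingless deficit, using at least three cohorts of about 30 per genotype, and cross-check with wing-sparing tinC-GAL4.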